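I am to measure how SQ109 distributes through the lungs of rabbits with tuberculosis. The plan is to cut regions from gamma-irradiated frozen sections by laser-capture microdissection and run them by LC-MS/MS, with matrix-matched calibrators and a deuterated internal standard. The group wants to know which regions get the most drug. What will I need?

A quick ranking would shortchange the lesions. Microdissected cellular rims read about tenfold below whole-lesion homogenates, while uninvolved lung reads only about 2.5-fold below its homogenates, so similar levels look fourfold apart. My standards arrive at extraction and cannot see drug already lost or trapped. The cause is unsettled, and careful handling leaves the gap in place.

I need anatomically matched, unirradiated homogenates from the same rabbits. I'll multiply each tissue's readings by its own homogenate-to-microdissection ratio. Wherever I must borrow a factor, I'll keep only rankings that survive a plausible range of values.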